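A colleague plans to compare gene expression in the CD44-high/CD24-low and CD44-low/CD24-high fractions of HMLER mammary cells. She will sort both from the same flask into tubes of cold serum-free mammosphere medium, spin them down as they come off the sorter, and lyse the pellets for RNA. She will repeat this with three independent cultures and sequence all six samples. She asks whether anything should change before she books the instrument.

Go ahead with the plan as written. Mammosphere medium causes trouble when sorted HMLER cells grow attached in it: within two weeks, the stem-like culture becomes mixed with epithelial cells and the non-stem fraction dies. For that kind of work she would start with complete medium containing 10% serum and compare media in her own cells, since results differ between labs. Here, however, the cells go straight from cold tubes into lysis buffer, so there is no culture period in which the populations could change. She should keep her collection medium and book the sorter.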